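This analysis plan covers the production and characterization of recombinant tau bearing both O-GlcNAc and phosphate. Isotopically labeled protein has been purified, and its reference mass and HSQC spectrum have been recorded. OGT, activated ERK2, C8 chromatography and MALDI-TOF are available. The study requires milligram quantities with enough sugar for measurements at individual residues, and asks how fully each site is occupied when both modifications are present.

All sugar enrichment will be finished before any kinase is added. OGT modifies tau incompletely, and C8 can enrich its product only while the protein is unphosphorylated. Starting with ERK2 would stimulate glycosylation modestly but leave the sample at crude occupancy. Ending with ERK2 sacrifices almost no phosphate.

1. Tau at about 0.8 mM will react with 10 µM OGT and 10 mM UDP-GlcNAc at pH 7.6 and 31°C for three days.

2. After 15 minutes at 75°C and centrifugation, the supernatant will be resolved on C8 with roughly 20–40% acetonitrile in 0.1% TFA over 25 minutes, in narrow fractions.

3. Each fraction's mean GlcNAc count will be calculated as its MALDI-TOF mass gain over identically labeled, unmodified tau, divided by 203 Da. Pooling will proceed once counts are shown to vary across the peak, using the strictest cutoff that supplies enough protein.

4. Rejected fractions will be lyophilized, desalted into ammonium bicarbonate to remove acid, lyophilized again and returned through steps 1–3. The combined enriched pools should hold about a third of the input, at around two sugars per molecule.

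5. The desalted pool and an unglycosylated control will each be treated at 100 µM with activated ERK2 and Mg-ATP for five hours at 37°C. Both will be heated, centrifuged, desalted and lyophilized, with no further selection.

6. Phosphate counts will be calculated as additional mass divided by 80 Da. Site occupancy will be calculated from HSQC intensities as modified/(modified + unmodified), with peaks split by neighboring modifications summed.

The product will be reported as a mixture, and sites near the sugar will be examined for reduced phosphorylation. The net advantage over the opposite order is poorly quantified, so none will be stated without measuring it. Any change of protein, column or kinase will require a small pilot of both enrichment and phosphorylation.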